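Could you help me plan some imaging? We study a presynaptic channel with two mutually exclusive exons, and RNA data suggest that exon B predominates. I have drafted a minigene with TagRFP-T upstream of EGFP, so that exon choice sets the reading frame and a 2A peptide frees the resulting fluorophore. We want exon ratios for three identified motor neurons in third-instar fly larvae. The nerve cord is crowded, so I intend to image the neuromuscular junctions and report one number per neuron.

Soluble reporter proteins need not have the same ratio at the junction as in the cell body. Your terminals may favor B more strongly, so a junction value cannot stand for the whole neuron. This is established for only one gene, and you should measure it for yours.

First, replace TagRFP-T with mRFP1, because the upstream fluorophore must have no stops when read out of frame. Build both color assignments.

Second, image somata and terminals with each construct at fixed settings, avoiding red aggregates. Compare your three neurons only within a compartment.

Third, calibrate each compartment. With R1 as red/green when B is red, and R2 as green/red when B is green, molar B:A equals sqrt(R1 × R2). Check that red's relative efficiency, sqrt(R1/R2), holds steady across neurons.

Fourth, compute log2[(terminal B/A)/(soma B/A)] per animal and test it two-sided. Averaging the two constructs' values gives the color-independent shift, and halving their difference gives the color effect.

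Finally, try sparser expression and vary the background subtraction, since a crowded cord could bias both constructs alike. A surviving shift won't tell you where channel isoforms reside. That requires isoform-specific tags.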